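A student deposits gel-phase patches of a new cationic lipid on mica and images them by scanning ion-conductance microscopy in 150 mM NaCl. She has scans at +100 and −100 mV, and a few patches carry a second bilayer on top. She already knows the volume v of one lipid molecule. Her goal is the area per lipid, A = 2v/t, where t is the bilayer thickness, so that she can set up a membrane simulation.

Take t from the step between the first and second bilayers, and use that in A = 2v/t.

**1. Why not average the two heights above mica?**

Each height equals thickness plus the pipette's standoff over lipid, minus its standoff over mica. Standoff peaks near zero charge and falls for either sign. Reversing the bias roughly mirrors that curve, so strongly charged mica still looks too low after averaging. An error of a few nanometres could nearly halve A.

**2. How can she check the stacked step?**

She should level and align the scans, then subtract them. If both layers carry the same charge, their standoffs cancel and the step vanishes in the difference image. Without stacks, she would need atomic force microscopy at about 100 pN or a modelled standoff correction, which gives only an estimate.

**3. What does the remaining lipid-to-mica difference measure?**

It measures charge contrast. With a 99% setpoint in this salt, σ_lipid − σ_mica ≈ 5.8[h(−100) − h(+100)], in mC/m² for heights in nm.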